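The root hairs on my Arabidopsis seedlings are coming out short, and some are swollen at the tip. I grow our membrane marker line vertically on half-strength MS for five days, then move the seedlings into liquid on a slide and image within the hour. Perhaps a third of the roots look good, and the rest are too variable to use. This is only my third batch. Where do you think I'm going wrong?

My best bet is the move onto the slide. Growing root hairs are very sensitive to touch and to changes in their surroundings, and they often stall and swell within minutes. Having a third of the roots look good fits with handling, which catches nearly everyone at first.

To check, look at the roots on the unopened plate under a dissecting microscope, then again 10 and 45 minutes after mounting. If the hairs start out normal, the first two causes apply. If they already look wrong, go to the last two.

1. The hairs are being squashed or dried. Support the coverslip on two strips of double-sided tape, lift each seedling from under the cotyledons, and lay it straight into a waiting drop. Keep the plate closed between seedlings and the slides in a humid box.

2. The liquid is giving them a shock. Water or a different buffer can make tips swell or burst. Use your plate recipe without agar, with the same sucrose and pH, at growth room temperature.

3. The plates are uneven or too dry. A good starting recipe is half-strength MS, 1% sucrose, 0.5 g/L MES at pH 5.7 and 1% agar. Use fresh plates sealed with micropore tape, stratify seeds for two days at 4 °C, and skip roots that grow into the gel.

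4. The marker is interfering, as strongly expressed lipid-binding probes can. Sow wild type alongside, and switch to a dimmer line if only the marker seedlings are affected.

For the next batch, I'd avoid lifting the roots at all. Cut out a block of agar carrying the seedling and invert it gently into a glass-bottomed dish with a little matching medium. If that is still variable, grow seedlings under a thin agar layer in a coverglass chamber and image them in place.

Choose young hairs just behind the elongation zone and take a short, low-power time-lapse first. Healthy ones extend at roughly 1 to 2 µm per minute.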